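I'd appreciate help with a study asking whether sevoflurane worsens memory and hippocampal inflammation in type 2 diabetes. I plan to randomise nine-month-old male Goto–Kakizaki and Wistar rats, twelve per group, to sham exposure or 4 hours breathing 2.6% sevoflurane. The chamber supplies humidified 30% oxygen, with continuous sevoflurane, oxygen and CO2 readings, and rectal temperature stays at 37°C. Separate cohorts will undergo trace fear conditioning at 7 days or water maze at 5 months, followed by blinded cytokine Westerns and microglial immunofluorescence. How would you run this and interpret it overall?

My first thought is whether four hours of anaesthesia could injure the hippocampus through poor breathing or circulation, since chamber readings don't tell me arterial values. However, 2.6% is roughly one MAC or slightly more, at which rats generally breathe adequately. With 30% oxygen and normal temperature, I expect modest CO2 retention and a modest fall in pressure. Lasting damage would need sustained hypoxaemia, severe hypercapnia or pressure below the autoregulatory range, which seems unlikely here. I would confirm this with blood gases, pressure and glucose in a few separate rats of each strain.

I also wonder whether Goto–Kakizaki rats will differ in shock sensitivity, activity, vision or swimming, particularly at fourteen months. They may, but each strain has its own sham group, so these differences would mislead mainly if sevoflurane changed them or baseline performance left no room for decline. Shock responses, baseline freezing, swim speed and visible-platform trials will cover that.

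I would run the study as planned, confirming diabetes beforehand, giving shams the same gas mixture and time without food, and collecting tissue at a fixed interval after testing. The key comparison is the strain-by-exposure interaction. If sevoflurane reduces trace freezing or probe performance and raises cytokines and microglial activation more in Goto–Kakizaki rats, I would conclude that this diabetic model is more vulnerable. A deficit at seven days alone would suggest a transient effect, and one at five months a persistent effect, allowing for the different tasks. Parallel inflammation would support a link to memory loss without proving causation.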